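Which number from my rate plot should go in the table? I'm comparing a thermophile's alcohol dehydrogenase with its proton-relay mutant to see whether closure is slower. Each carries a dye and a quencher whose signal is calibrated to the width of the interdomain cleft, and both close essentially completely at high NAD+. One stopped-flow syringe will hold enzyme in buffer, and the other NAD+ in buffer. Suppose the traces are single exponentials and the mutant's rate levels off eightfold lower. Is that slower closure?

Most people would plot the observed rate against NAD+, fit a hyperbola and compare the plateaus, and that is right for your experiment.

A plateau misleads when closure is timed through capture by a second ligand. A mutation can then slow a step belonging to that trap, as happens with pyrazole in horse liver H51Q alcohol dehydrogenase, and the result looks like a large closure defect. Such assays call for concentration series with two chemically different traps.

Your syringes contain only enzyme, coenzyme and buffer, and your signal follows the cleft itself. There is no trap to bind, lose a proton, form an adduct or rearrange, so none of those steps can set your rate.

For rapid binding followed by closure, fit k_obs = k_open + k_close[NAD+]/(K_d + [NAD+]), where K_d describes the initial open complex. The plateau is k_open + k_close. Since both proteins close essentially completely, reopening contributes very little. Put the two plateaus in your table as closing rates, and report that the mutant closes about eightfold more slowly.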